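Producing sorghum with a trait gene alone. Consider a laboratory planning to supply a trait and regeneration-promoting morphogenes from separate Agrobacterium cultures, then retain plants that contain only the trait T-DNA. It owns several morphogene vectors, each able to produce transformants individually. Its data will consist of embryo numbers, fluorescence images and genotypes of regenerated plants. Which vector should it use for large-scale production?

Begin with pGL190, in which PLTP drives Wus2 and Bbm, or compare a candidate against it before expanding production. This vector works as a helper, allowing recovery of trait plants without morphogenes. Individual performance is an insufficient guide: in RTx430, an Axig1:Wus2 vector produces transformants alone but can yield no trait plants as a helper. The evidence is sparse, and insufficient WUS production is only one possible cause.

For the comparison, divide one embryo batch between the helpers and add the same trait culture to each. Include all cultures singly as controls. After regeneration, use PCR for trait, marker and Bbm to exclude escapes and carriers. Separate events from the same embryo by adaptor-ligation PCR with a wild-type control, then compare independent, morphogene-free events per embryo infected. Raw plant counts can inflate event numbers more than twofold, and early fluorescence measures only delivery.

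Other genotypes and traits need their own check. When both helpers fail, examine delivery, selection, embryos and trait. A candidate that equals pGL190 may be retained, but when only pGL190 succeeds, production should use it.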